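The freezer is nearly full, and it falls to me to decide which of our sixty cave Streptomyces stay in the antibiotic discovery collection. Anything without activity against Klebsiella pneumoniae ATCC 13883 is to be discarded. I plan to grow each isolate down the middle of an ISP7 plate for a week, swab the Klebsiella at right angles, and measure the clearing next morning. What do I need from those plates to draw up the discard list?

A false negative will cost us an isolate for good, so my definition of inactive matters most. I can't base it on the gap beside the producer. On ISP7, this Klebsiella grows close to some cave Streptomyces while being partly or completely inhibited farther out. Those isolates would score zero and go into the autoclave.

I therefore need an ISP7 plate carrying a known inactive isolate, given the same 7 days at 28°C. Every plate gets the same 0.5 McFarland suspension and a night at 37°C. Then I'll follow each streak to its far end with the control alongside, writing down where any affected stretch starts and stops and whether growth there is absent or just weaker.

If a patch might be poor swabbing, I'll repeat with replicate streaks drawn toward and away from the producer. Real inhibition returns at the same distance while the control grows evenly.

Isolates with inhibition anywhere along the streak keep their freezer space. Only those whose streaks match the control from end to end go on the discard list.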